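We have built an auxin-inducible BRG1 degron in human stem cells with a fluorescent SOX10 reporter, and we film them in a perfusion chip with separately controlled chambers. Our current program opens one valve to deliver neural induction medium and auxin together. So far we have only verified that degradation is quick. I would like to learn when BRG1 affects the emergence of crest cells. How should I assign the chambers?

A reporter lights up days after the events that set a cell's course, so even continuous filming reveals only what your dosing managed to disturb. With a shared valve, cells receive the cue before BRG1 has gone, and its effects on chromatin may last longer still. You could film normal differentiation and overlook an early requirement.

Give auxin its own supply. Your reference chambers should receive it in maintenance medium from 24 hours before the switch until filming ends. Include vehicle chambers and auxin-treated untagged cells. At the switch, fix spare chambers to establish that BRG1 is absent while OCT4 and NANOG remain.

Divide the rest into two banks. The first starts auxin at 0, 24, 48 or 72 hours and never stops, showing how late depletion can begin. The second starts at −24 hours and is flushed at those times, showing how long it must last. Stain for returning BRG1 after flushing.

Compare reporter-positive fractions with the reference. The one-day lead comes from ACBI1 in a single line, so try a longer lead too before trusting a negative with your degron.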